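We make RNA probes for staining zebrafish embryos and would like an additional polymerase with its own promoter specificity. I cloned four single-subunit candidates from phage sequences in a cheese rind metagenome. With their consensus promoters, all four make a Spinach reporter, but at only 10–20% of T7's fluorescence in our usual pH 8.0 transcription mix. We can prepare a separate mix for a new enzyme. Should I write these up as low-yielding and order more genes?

Calling them low-yielding now could condemn a useful probe enzyme. Phage polymerases from sequence databases sometimes give around two to six times more signal at pH 6.5, with little hint of it at neutrality. How often remains unknown, so check yours before ordering.

Rerun all four beside T7 at 37 °C, using 40 mM MES at 6.5 and HEPES at 7.5. Read Spinach after dilution into identical neutral dye buffer, and compare each enzyme's best background-corrected value. Give remaining weak producers a half-unit titration from pH 6 to 9 before abandoning them.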